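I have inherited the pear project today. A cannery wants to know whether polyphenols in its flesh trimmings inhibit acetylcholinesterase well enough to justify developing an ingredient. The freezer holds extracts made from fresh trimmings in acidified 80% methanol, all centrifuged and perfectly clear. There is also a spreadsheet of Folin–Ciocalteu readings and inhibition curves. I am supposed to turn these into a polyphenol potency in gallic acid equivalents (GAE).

I could simply fit the curves, but that assumes phenolics are the only inhibitors present. Apple flesh extracted this way keeps thaumatin-like protein, probably because the protein is very stable and tissue water dilutes the methanol. That protein fraction inhibits both monoamine oxidase A and acetylcholinesterase. The evidence is limited to one apple cultivar in vitro, so I have to find out for pear myself.

First I will run the equivalent of 20–35 mg of flesh on reducing 15% SDS-PAGE, next to plain sample buffer, and stain with Coomassie. Apple gives a band around 33 kDa, but I will inspect the whole lane. Identifying any band will take mass spectrometry. I will also do a Bradford assay, checking it against the staining because phenolics distort it.

If protein is there, separation is the step that decides my answer. I will put 1 mL on a 120 mL Superdex 75 column at 1 mL/min, using 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl and following absorbance at 280 nm. Going by apple, protein should appear around 0.6 column volumes and phenolics around 0.9 and 1.3. They cling to the resin, so I must not stop at one volume. I will strip off the rest with 1 mL of 1 M NaOH and neutralise that pool straight away, before the alkali ruins it.

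Next I need a gel showing that the phenolic pools are free of the band, plus fresh GAE values. Then I can test crude extract, protein and pools against their own buffer blanks, quoting the protein in protein units and the pools in GAE.

Crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50 will give a rough protein share, though only if the effects add. The cannery will get the directly measured pool potencies, with a note that any activity in the protein fraction could involve bound phenolics.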